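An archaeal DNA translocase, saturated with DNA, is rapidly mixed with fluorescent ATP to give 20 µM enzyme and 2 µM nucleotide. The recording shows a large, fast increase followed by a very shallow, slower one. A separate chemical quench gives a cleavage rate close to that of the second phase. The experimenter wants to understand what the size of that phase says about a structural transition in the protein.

The detector sums light from free and bound nucleotide, so each complex contributes its bound fraction, f, multiplied by its enhancement over free nucleotide, ΔF.

After fast triphosphate binding, the excess signal is fT × ΔFT. After the reaction, only diphosphate remains, giving fD × ΔFD. If a slow transition is followed by rapid cleavage and release, one exponential connects these levels, with amplitude

A ≈ fD × ΔFD − fT × ΔFT.

With enzyme in excess, mass action gives fD ≈ [E]/([E] + Kd), where Kd belongs to the diphosphate. Suppose fT is 1 and ΔFD is 1.4 times ΔFT. Then

A/ΔFT ≈ 1.4[E]/([E] + Kd) − 1.

At 20 µM enzyme, this approaches 0.4 for very tight binding, reaches zero at a Kd of 8 µM, and then turns negative. A tiny phase can therefore conceal a substantial transition, and a uniformly brighter dye merely scales both competing terms.

It follows that one should measure koff/kon for each candidate diphosphate and choose a fast-binding, hydrolyzable analog with product Kd far below [E].

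Because everything downstream inherits the slowest step's rate, matching rates cannot reveal sequence. Suppress cleavage using ATPγS with the same fluorophore, and confirm that it remains intact. A remaining slow phase argues that the transition precedes chemistry.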